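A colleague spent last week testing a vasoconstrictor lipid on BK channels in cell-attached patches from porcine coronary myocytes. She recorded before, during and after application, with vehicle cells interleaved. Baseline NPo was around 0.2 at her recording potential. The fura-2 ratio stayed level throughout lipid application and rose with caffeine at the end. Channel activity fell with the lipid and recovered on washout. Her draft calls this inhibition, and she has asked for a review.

Her direct comparison is appropriate. Such recordings can mislead when an agonist raises cytosolic calcium, because the resulting BK activation opposes inhibition, and a nearly silent baseline leaves little decrease to detect. In that case, one first holds calcium high with ionomycin in a calcium-containing bath and then applies the agonist.

Here the lipid left calcium unchanged, and the caffeine response shows that the dye could report a rise. There were also plenty of baseline openings. Ionomycin would add a disturbance without solving any problem.

She should finish the analysis as planned. NPo is Σ(j × t_j)/T, where t_j is the time spent with j channels open out of total time T. For each patch, she should calculate 1 − NPo(lipid)/NPo(baseline) and compare it with the corresponding change in vehicle cells. Recovery on washout argues against rundown. She should also confirm that unitary amplitude held steady, since a change in cell voltage could alter activity. With that routine check, her description of reversible inhibition can stand.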